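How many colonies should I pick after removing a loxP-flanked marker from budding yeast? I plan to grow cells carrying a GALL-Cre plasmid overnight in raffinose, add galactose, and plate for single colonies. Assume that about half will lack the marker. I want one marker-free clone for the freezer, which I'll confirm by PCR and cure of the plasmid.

Best answer: You have a weakened switch controlling an irreversible event, a combination in which leftover activity can act long before you intend. Indeed, GALL leaks more in raffinose than full-length GAL1, although it is about 50-fold weaker when induced, probably because truncation breaks the Gal4 site pair needed for full Gal80 repression. Some of your cells may well excise overnight.

That misleads people who need to know when excision happened, or who use uninduced cells as a zero. You need only the final genotype, and an early excision leaves the same loxP scar as a late one.

Keep your promoter and schedule. With half the colonies marker-free, picking eight gives you better than a 99% chance of finding one. Patch them to check marker loss, confirm by PCR, cure the plasmid and freeze.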